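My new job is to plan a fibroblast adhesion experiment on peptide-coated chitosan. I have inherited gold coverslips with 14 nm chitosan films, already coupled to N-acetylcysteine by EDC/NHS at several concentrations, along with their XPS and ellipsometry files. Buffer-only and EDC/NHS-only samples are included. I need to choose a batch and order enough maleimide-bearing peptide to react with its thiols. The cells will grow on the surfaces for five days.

Ordinarily I would take the batch richest in sulfur and size the order from that, but here the sulfur may be sitting on exposed metal. Surplus thiol seems able to push thin chitosan off gold. I could end up crediting the peptide for how cells respond to a patchy coating.

So I will open the thickness files first and make sure gold was kept in the XPS totals. I will drop every batch thinner than the buffer-only sample, reading increased Au 4f as support for detachment. A gold thiolate component at 162 eV is another reason to drop one, although films begin thinning before it is visible. Displacement is not firmly proven, so I will also check that coupling stayed near pH 6.5, since acid could have dissolved the polymer.

Among sound batches, I want the lowest concentration where total sulfur times the 164 eV area fraction stops growing. That signal includes disulfides, which maleimides will not bind, so I need a free-thiol assay before ordering. I will also check that film and thiol last five days under culture conditions.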